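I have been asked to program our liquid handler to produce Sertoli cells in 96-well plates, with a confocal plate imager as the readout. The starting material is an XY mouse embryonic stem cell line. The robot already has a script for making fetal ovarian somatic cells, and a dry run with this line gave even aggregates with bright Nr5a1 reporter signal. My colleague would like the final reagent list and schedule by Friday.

The line that needs editing is the day 4 feed, which must include 20 μM IWR1. Bright Nr5a1 tells me only that the cells are gonadal. On the existing script, I should expect high Foxl2 and little Amh despite the Y chromosome. Lingering WNT activity from the early CHIR99021 may explain this, though that is unproven.

My schedule will run as follows.

1. I will induce epiblast-like cells for 42 hours, then move to supplemented Glasgow's medium with 10% KnockOut Serum Replacement, which is reportedly better than 15%.
2. On day 0, the robot will dispense cells for aggregation with 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. The CHIR99021 stays because it drives Nr5a1 induction.
3. On day 2, it will change to 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.
4. On day 4, it will change to 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9.
5. I will image around day 8, since day 6 is too early for complete differentiation.
6. When live cells are wanted, I will sort the Nr5a1-high, Sox9-high, PDGFRα-negative fraction.

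The robot leaves some medium behind, so I must calculate for 20 μM in the well. The familiar 2 μM is tenfold below the dose known to work, and nobody knows the minimum. I am tempted to drop BMP4 because it favors ovaries in embryos, but functional Sertoli-like cells form with it present, and blocking it is untested. Extra FGF9 would not replace the inhibitor.

Each plate will include wells without IWR1, where cells high for both Nr5a1 and Sox9 should be almost absent. The imager must also read AMH and PAX8, since Sox9 alone would count Pax8-positive supporting-like cells. These stains will check identity in our format, but showing function would require grafting.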